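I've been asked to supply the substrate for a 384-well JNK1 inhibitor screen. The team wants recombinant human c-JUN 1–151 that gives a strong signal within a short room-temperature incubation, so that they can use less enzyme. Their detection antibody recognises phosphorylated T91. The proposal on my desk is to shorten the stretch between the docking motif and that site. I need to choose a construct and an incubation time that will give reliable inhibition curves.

The screen's signal depends on how quickly the detected site fills, so I need to know what makes T91 slow. The proposal assumes that distance does. Yet in purified c-JUN, bringing the docking motif closer doesn't speed up T91 or T93. Local sequence largely sets the downstream order, and S63 and S73 win even from farther back. I could shorten the protein and still have a feeble signal.

Since other labs' results don't all line up on this, I'll test it before ordering a large batch. I'll prepare the original and a copy with the serine and threonine segments interchanged, flanks and all. Everything stays after the motif, because sites ahead of it are heavily suppressed. I'll time both in screening buffer, using site-specific antibodies validated on each protein.

If T91 speeds up in the nearer slot and takes the lead, I'll optimise spacing. If it gains only partly, I'll vary spacing and segments. If it stays slow, I'll make the intact S63 segment our readout, change the antibody, and stop the reaction within that site's linear phase.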